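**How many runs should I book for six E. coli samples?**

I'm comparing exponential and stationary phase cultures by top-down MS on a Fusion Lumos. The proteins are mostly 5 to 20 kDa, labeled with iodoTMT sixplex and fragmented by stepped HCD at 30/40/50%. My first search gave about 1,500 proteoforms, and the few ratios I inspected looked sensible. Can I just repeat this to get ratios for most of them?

Those ratios come from reporters knocked off cysteine tags, and intact proteins shed very few at sequencing energies. Repeating the run leaves that problem in place.

Estimate your yield as identifications × cysteine fraction × fraction of those with six reporters. For you, that is roughly 1,500 × 0.4 × 0.25 = 150.

Switch to two scans on every precursor: **25% CID to identify it and 80% HCD to quantify it.** Despite fewer identifications, you should approach double the yield, around 1,050 × 0.4 × 0.6 ≈ 250. Many tagged proteoforms will still be incomplete.

Set isolation to 2 m/z and add FAIMS voltage stepping, which helps substantially. Have FLASHDeconv pool reporters from scans within 10 ppm and 30 seconds, unidentified ones included. Then require a cysteine and all six channels. Fractionate the mixture if you need more.

These are rough starting values from a single instrument, so count complete cysteine-containing hits in one test run before booking the rest.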